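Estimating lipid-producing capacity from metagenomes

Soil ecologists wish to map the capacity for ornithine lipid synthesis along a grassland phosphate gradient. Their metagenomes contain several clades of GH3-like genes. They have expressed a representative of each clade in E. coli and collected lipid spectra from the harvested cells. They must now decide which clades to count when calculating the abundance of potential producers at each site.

An active GH3-like enzyme can leave the lipid spectrum of living E. coli without detectable product. Excluding clades on that evidence could undercount producers at every site, so classify the representatives in crude lysate first.

Test palmitate and 3-hydroxypalmitate separately, because the hydroxy acid found in the mature lipid may respond only faintly. Dry 10 µL of each 200 mM stock with 100 µL of 0.1% Triton X-100, then sonicate in Tris for 20 minutes. Assemble 200 µL reactions containing this dispersion, 100 µL extract (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine (1 mM is an untested starting value). Incubate at 30°C for 30–60 minutes and analyse pooled Bligh–Dyer extracts by LC-MS. The palmitate product has [M−H]⁻ 369.312.

Count a clade provisionally when product depends on ATP, magnesium and fatty acid and is absent from empty-vector reactions. Support for these conditions is limited to one enzyme, so check other substrates and, where possible, native deletions before interpreting the map.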